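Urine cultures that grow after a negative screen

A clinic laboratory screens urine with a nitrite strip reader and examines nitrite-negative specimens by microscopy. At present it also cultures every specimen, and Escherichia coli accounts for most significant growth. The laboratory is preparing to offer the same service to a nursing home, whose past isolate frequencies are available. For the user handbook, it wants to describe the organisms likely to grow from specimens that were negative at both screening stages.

The organisms left after two screens reflect both their prevalence and their chance of passing each screen unnoticed. Many enteric bacteria produce nitrite, whereas enterococci and yeasts generally do not. Microscopy then removes a further, unequal fraction of each group. Copying the overall isolate list ignores both effects, which can be large enough to reverse the ranking. The central task is therefore to estimate misses separately for each group and stage.

1. Assemble at least a year of strip readings, microscopy findings and culture identifications, without quality control material. Use the entries made before later results were known.
2. Divide each group's isolates into those detected by the strip (S), those detected only by microscopy (R), and those detected by neither (M). Keep organisms with different behaviour apart, including enterococci and yeasts.
3. Compute the rescue rate, R/(R+M), and the double-miss rate, M/(S+R+M). The rescue rate must come from strip-negative specimens, because these are the ones that reach the microscope. Each group's share of the misses is its M divided by the sum of M over all groups.
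4. For the nursing home, multiply each group's prevalence, p, by its double-miss rate, d. Its predicted share is p × d divided by the sum of all such products.
5. Verify that rescued specimens, missed specimens and those without significant growth together equal all eligible strip-negative specimens. Attach confidence intervals, and extend the period if the order remains doubtful.

The arithmetic shows when prevalence ceases to be a guide. A group one fifth as common as E. coli overtakes it among the misses as soon as its double-miss rate is more than five times as high.

Whether that happens must be established locally. Miss rates can also shift with catheter use and specimen handling, so the forecast should be checked against the nursing home's own cultures as they accumulate.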